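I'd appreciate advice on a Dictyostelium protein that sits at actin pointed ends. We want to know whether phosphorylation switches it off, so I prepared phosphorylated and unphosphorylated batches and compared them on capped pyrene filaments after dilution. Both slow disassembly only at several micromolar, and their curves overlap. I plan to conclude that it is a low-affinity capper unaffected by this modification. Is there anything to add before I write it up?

Add a growth titration, because both conclusions currently rest on subunit loss alone. A protein that needs micromolar levels to restrain shrinking ends may block addition at tens of nanomolar, and phosphorylation could alter that activity without moving your curves. Such a split has limited support, from one family in vitro, but you can test it directly.

Preincubate each batch with seeds containing 0.8 µM F-actin and 8 nM capping protein. Start elongation with 2 µM actin monomers, 8% pyrene-labeled, in polymerization buffer. Above all, begin at low nanomolar doses and work upward past the midpoint. At your present doses, both batches could saturate and falsely appear identical. Include tropomodulin in both assays as a benchmark.

Express initial slopes relative to seeds without your protein, then fit r = 1 − A·c/(K + c) over concentration c. Compare the batches on maximal inhibition, A, and apparent dissociation constant, K.

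Report your existing midpoints separately as half-maximal inhibitory concentrations. If either batch inhibits elongation strongly at nanomolar doses, describe it as a potent growth blocker that protects poorly against subunit loss.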